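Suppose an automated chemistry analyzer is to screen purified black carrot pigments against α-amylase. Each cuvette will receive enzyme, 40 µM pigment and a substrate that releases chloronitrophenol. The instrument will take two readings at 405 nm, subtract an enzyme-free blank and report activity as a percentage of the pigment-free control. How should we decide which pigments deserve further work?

Begin with what the analyzer calculates. Over an interval Δt, the blank-corrected absorbance change is ΔA = s × v × Δt, where v is the reaction rate and s is the absorbance per unit concentration of product. Reported activity is therefore 100 × (s₁/s₀) × (v₁/v₀), with 1 denoting the pigment cuvette and 0 the control. Reading this as enzyme activity assumes equal slopes, which an enzyme-free blank does not test. It also describes only the concentrations in that cuvette.

In practice, black carrot preparations, including purified ones, can read 100% or more at 12.5–50 µM, while at least some of them inhibit by calorimetry at 100 µM. Such a reading is thus insufficient grounds for rejection.

First, equilibrate each pigment for an hour at assay pH and keep it at or below 50 µM, since anthocyanins absorb at 405 nm. The disagreement can occur even so.

Second, as findings vary among laboratories, measure s yourself with 0–35 µM chloronitrophenol, with and without 40 µM pigment at the same pH. If the slopes differ, multiplying reported activity by s₀/s₁ gives a tentative adjustment. Continue even if they agree.

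Third, and most important, remeasure every unchanged or raised rate through heat. Reaction power has magnitude P = |ΔH| × V × v, where ΔH is the molar reaction enthalpy and V is the cell volume. For the same reaction in the same buffer and cell, P₁/P₀ = v₁/v₀, and s never enters. Load an isothermal titration calorimeter with about 1 mM substrate at 37 °C, with and without 100 µM pigment. Make one enzyme injection, to about 5 nM, and record until baseline returns. An inhibited reaction starts at lower power and needs longer to consume its substrate.

Fourth, verify the pigment concentrations and run cyanidin-3-glucoside under identical conditions. This orders the pigments at that dose without supplying inhibition constants.

Advance the pigments that slow heat release, including any that the analyzer scores as inactive.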